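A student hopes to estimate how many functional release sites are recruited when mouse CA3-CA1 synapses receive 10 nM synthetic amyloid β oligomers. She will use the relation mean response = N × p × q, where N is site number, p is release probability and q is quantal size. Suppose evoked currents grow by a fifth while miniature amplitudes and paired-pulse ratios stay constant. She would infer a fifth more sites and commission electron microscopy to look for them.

Question 1. Which part of her inference fails?

Answer. She has fixed p because the ratio is constant. At these synapses, low oligomer doses can increase release without changing that ratio. Her calculation would credit any hidden rise in p to N.

Question 2. What should she measure?

Answer. Results differ across labs and doses, so she should check release in her own slices with FM1-43. She loads terminals using 20 µM dye and 1,200 stimuli at 10 Hz, washes for 15–20 minutes in 0.2 mM ADVASEP-7, and images every 15 seconds during 5 Hz unloading, with glutamate receptors blocked. She then compares oligomer and vehicle half-lives. Ratios with 100 µM cyclothiazide in both groups, accompanied by time-matched slices without it, provide support only.

Question 3. How does this decide the microscopy order?

Answer. Extra terminals with unchanged properties would lose dye at the usual rate, whereas increased release per terminal shortens the half-life. She should expect the shorter half-life and, on finding it, drop the fixed-p estimate and postpone the order.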